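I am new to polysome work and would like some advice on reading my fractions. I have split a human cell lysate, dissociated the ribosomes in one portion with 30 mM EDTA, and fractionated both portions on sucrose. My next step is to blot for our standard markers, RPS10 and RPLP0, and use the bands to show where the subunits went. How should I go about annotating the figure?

A figure annotated straight from those bands could place the small subunit in lanes containing only released protein. At that dose, EDTA seems to detach nearly all RPS10, leaving it in the uppermost fractions, and it dislodges some RPLP0 too.

Measure 18S and 28S rRNA across both gradients, top included, and draw each gradient's subunit labels from those peaks. Then blot every fraction, trusting a marker only where it accompanies its rRNA. The RPS10 finding rests on one cell line, so let this comparison confirm it in yours.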